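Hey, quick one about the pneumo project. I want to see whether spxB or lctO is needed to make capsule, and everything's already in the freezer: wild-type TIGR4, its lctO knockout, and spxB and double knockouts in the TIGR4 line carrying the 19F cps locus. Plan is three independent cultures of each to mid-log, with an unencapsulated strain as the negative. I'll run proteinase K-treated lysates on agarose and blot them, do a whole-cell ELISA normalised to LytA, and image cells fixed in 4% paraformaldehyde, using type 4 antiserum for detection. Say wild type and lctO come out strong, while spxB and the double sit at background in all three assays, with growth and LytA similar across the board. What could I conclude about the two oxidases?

Let's write the capsule type beside each strain. Wild-type TIGR4 makes type 4, and so does its lctO knockout. The spxB and double knockouts are in the line carrying the 19F locus, so any capsule they make is 19F. Now we add the detection reagent, type 4 antiserum, and see that the two positives are exactly the two strains it can recognise.

Could cross-reaction rescue us? We would need substantial binding to 19F, but these polysaccharides have different repeat units and are distinguished by typing sera. A fully encapsulated 19F strain should sit at background alongside our unencapsulated control. The blot, ELISA and imaging all share that antiserum, so their agreement adds no protection. Similar growth and LytA tell us that we loaded comparable cells, but nothing about whether we could see their capsule.

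We might also wonder whether a mutation subtly alters the sugars and hides the epitope. That would have to erase nearly all binding by a polyclonal serum, which is unlikely, and the serotype mismatch already predicts the whole result.

So we can conclude that lctO is not required for type 4 capsule production under these conditions, although a modest change in amount remains possible. We can conclude nothing about spxB or the double knockout, because they would look negative whether or not they made capsule.

To use the freezer stocks, we should test those two with antiserum that recognises 19F, alongside their own 19F parent with both oxidases intact. An antibody-independent check, such as FITC-dextran exclusion, would be useful too. To compare the oxidases directly, we need all four genotypes in one capsule background, either by making spxB and double knockouts in type 4 TIGR4 or by adding an lctO knockout to the 19F set. Any spxB effect in 19F would not automatically carry over to type 4.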